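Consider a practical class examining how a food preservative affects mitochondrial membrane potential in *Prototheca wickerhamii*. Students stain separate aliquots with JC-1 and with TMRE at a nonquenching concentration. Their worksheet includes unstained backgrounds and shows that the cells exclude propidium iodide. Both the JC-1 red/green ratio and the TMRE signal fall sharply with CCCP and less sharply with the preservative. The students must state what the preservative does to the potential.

The usual approach reads a falling JC-1 ratio as depolarization and a rising one as hyperpolarization. Its weakness is the assumption that the dye follows potential in the cells at hand. Limited evidence shows that CCCP can increase the ratio in *P. wickerhamii*. When that control is reversed, flat or omitted, a treatment's effect cannot be given a direction.

Here the assumption has been checked and holds. CCCP lowers the ratio under the class's own staining conditions. TMRE also responds correctly to the uncoupler and agrees about the preservative, while propidium iodide exclusion argues against leaky cells as the explanation.

Proceed with the standard calculation. Remove background from both channels, divide red by green, and express each sample's ratio as a fraction of its paired vehicle ratio. Report the mean and spread across replicates, with the CCCP and TMRE results alongside. These fractions describe fluorescence and should not be converted directly into millivolts.

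The students should conclude that the preservative depolarizes the mitochondria at this dose and exposure time.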